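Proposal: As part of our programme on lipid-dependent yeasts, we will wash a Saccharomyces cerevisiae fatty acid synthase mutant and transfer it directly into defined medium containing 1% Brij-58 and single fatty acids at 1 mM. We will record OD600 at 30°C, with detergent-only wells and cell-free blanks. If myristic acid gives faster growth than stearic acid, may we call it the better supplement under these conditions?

Review: This ranking depends on a detergent to present each nutrient, and such a helper, taken outside the organism it was established for, can itself produce negative results. Malassezia is the case to remember. For unknown reasons, lipid-starved M. furfur and M. pachydermatis do not grow on palmitic or oleic acid in Brij-58, though they use both efficiently in 1% Tergitol NP-40.

Your cells, though, are Saccharomyces synthase mutants, the very system in which Brij-58 is known to work. The method is not crossing to a new organism, and a preference for myristic acid would agree with how these mutants normally behave. The conclusion would be justified. Keep the Brij-58 and proceed as written.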